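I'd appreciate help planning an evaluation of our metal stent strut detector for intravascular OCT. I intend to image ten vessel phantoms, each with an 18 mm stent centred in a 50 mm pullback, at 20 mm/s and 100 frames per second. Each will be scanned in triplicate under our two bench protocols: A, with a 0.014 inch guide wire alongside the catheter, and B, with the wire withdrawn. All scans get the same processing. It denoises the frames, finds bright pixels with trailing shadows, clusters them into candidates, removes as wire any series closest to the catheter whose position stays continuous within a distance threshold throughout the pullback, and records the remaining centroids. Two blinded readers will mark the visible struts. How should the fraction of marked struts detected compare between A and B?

Let's draw the pullback as a line. At 20 mm/s and 100 frames per second, we get one frame every 0.2 mm, or 250 frames in 2.5 seconds. The stent occupies about 90 frames in the middle, leaving about 80 bare frames at each end.

Now we take the position of one strut. It sits fixed against the phantom wall, reflects the passing beam and casts a shadow. Waiting between scans does nothing to it, and withdrawing the wire may shift the catheter slightly but should leave a deployed stent in place. It reaches the detector as essentially the same bright spot under both protocols.

Its main danger comes at wire removal. In A, the real wire supplies a nearby continuous track and is discarded. In B, could our strut and its neighbours become the closest series and be discarded instead? They might link up over part of the stent, but the rule requires continuity throughout the pullback. A strut series can span at most about 36% of the frames, with no metal to continue it through either 16 mm margin. It therefore cannot qualify, and in B this step should remove no struts.

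Our strut could also lie in the wire's shadow in A. If it is hidden, though, the readers cannot mark it either, so we lose it from both numerator and denominator. Only struts that remain visible at the shadow's edge, or merge with the wire's cluster, would count against A. Those occupy a narrow part of the circumference, so we would roughly expect a cost of a few percentage points at most.

We should therefore see about the same fraction of marked struts detected in A and B. B should offer somewhat more visible struts in total and perhaps a slight edge in detection, with no penalty from running wire removal when the wire is absent.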